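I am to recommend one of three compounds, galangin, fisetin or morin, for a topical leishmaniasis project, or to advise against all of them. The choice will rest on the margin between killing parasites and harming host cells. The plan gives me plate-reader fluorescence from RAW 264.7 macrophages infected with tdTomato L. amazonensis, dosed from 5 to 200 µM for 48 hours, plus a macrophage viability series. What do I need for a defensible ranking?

I need IC50s from amastigote counts before I rank anything. All three compounds raise plate-reader background at tens of micromolar and hide the dose response, so I could reject an active candidate. Washing and blank subtraction don't appear to help, though the evidence there is limited.

I'll treat infected cells on chamber slides alongside untreated infected controls, stain with Diff-Quik, and score 200–500 macrophages per culture. My infection index is percent infected × amastigotes per infected cell. Inhibition is 100 × (1 − treated index/control index), which I'll fit by nonlinear regression. Anything that never reaches half gets an IC50 of "above 200 µM".

The margin is then CC50/IC50, with toxicity also measured at 48 hours. I shouldn't expect much room, since galangin damages macrophages near its IC50 and fisetin damages them before it halves the infection.

I'll keep plate readings only at doses where treated uninfected cells show no appreciable signal over vehicle. My recommendation will rest on selectivity calculated from the counts.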